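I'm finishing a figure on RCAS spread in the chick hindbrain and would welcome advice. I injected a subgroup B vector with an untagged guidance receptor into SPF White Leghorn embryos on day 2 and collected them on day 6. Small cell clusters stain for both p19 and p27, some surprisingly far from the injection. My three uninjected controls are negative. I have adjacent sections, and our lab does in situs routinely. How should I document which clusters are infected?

Use your adjacent sections for in situ hybridization against the subgroup B-specific regions of gp85, and let that decide each cluster.

Your two antibodies amount to one test, because p19 and p27 are both Gag products. Resident proviruses frequently express them together in SPF embryos, in clusters that look just like clones. One egg can be positive while its flockmates are negative, so your controls cannot authenticate the distant cells. Those proviruses have subgroup E envelopes, which a properly chosen B probe will distinguish.

Keep the probe out of envelope regions shared between subgroups. Test it on known RCAS(B)-infected tissue, then on uninjected hindbrain. Stain every fifth section of additional uninjected embryos for Gag, because a Gag-positive region with no probe signal is your strongest evidence of specificity. A subgroup B antiserum, validated likewise and with a secondary-only control, would also work.

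Then plot only envelope-positive clusters. A tiny cluster may not extend into the next section, so leave such cases unconfirmed. Show receptor expression separately if the figure claims it.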